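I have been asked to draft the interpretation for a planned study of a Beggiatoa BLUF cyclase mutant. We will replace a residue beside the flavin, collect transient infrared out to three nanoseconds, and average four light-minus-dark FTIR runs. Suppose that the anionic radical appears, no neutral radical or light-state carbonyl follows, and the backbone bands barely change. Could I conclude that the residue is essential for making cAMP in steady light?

That would turn "I detected no transition" into "there is no active population". Those are different quantities. The size of a population depends on how slowly it empties as well as how quickly it fills, so a trickle can sustain it. It may also exist before the stimulus, in which case a before-and-after comparison won't reveal it.

My transient spectra would limit only the filling per flash. My FTIR would limit only the structural change that light adds. A mutant with poor quantum yield and some lit-like protein in darkness might satisfy both limits while making plenty of cAMP, and I would have called a dispensable residue essential.

I can't predict that this mutant will behave so. Still, this very signature is compatible with near-wild-type catalytic efficiency in a BLUF cyclase, although nobody knows how commonly, and the reasons remain conjectural. The FTIR cannot serve as confirmation.

My draft will say: "No light state was detected after pulsed excitation, and light-induced backbone changes were small. Activity under continuous illumination remains to be determined." To go further, I will request ATP saturation curves under steady light and absolute dark rates, both beside wild type. I will add a visible spectrum with the lamp on, since a red shift of just a few nanometres can accompany surviving activity. The word "essential" must wait for the rates.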